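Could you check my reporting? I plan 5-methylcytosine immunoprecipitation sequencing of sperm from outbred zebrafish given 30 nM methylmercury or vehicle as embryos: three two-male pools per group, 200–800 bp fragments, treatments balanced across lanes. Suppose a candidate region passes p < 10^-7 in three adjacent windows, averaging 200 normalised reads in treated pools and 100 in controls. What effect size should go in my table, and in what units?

I'll start with what the sperm experiences. Its methylation was laid down before collection, and the mature cell neither replicates its DNA nor appreciably remodels those marks. Waiting, chilling or activation by water may end its motility within minutes, but should leave its methylcytosine intact. After shearing, a fragment is captured according to how many methylated cytosines it carries, so I am counting relative recovery of fragments.

Could differences between outbred males produce this signal? With six males per group, an unusual methylation pattern or copy number could contribute. For one male to double the group mean, though, he would need roughly seven times the usual signal, and his pool would stand out. A common variant distributed unevenly is harder to exclude, and adjacent windows share fragments, so they aren't independent confirmation. That keeps the region a candidate, but doesn't change the observed effect or its units.

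I would report a 2.0-fold increase in normalised immunoprecipitation read coverage, treated over control, or a log2 fold change of +1.0. The ratio is dimensionless. I'd list the means of 200 and 100 normalised reads alongside it, with three pools per group. This indicates relatively higher methylation, while a change in percentage methylation would require bisulfite measurement.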